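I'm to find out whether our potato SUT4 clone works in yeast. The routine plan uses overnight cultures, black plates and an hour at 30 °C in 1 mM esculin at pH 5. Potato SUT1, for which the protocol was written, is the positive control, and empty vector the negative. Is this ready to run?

One protein set these conditions, and another will be judged by them. A test suited to a strong performer can give a weak one no signal at all. Similarly, a weakened bacterial CRISPR defence can fail a phage plaque test yet still reject plasmids, probably because repeated infection swamps partial protection.

My weak performer is SUT4. It has low affinity, so it is probably mostly unoccupied at 1 mM, and I could discard a good clone while SUT1 glows.

So, not yet: working SUT4 can read the same as empty vector at 1 mM. Labs differ on this, so I'll check 1 and 8 mM side by side at pH 5, each with its own empty vector. Then I'll add 20 mM sucrose at 8 mM, which should cut real uptake by nearly half.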